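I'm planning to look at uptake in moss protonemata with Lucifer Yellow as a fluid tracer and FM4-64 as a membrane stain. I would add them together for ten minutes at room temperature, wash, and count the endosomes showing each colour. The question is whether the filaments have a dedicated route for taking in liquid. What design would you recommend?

Begin with a longer, cold load, because fluid-only spots after your short pulse would not establish a dedicated route. In Chara internodes, such a pulse of Alexa 488 hydrazide and FM4-64 leaves more than two fifths of fluid-labelled endosomes apparently without membrane stain. With cold loading and a longer chase, fewer than a tenth look that way. Your organism and tracer both differ, so an equal improvement is not assured.

Apply both dyes for 45 minutes on ice, wash, and chase for around 40 minutes at room temperature. The Chara recipe uses 10 µM FM4-64 and 2 mM Alexa, so set the Lucifer Yellow concentration to suit your moss.

As the check, load neighbouring filaments warm for 10 and 45 minutes, changing nothing about the wash, chase or imaging. Record fluid-only and membrane-only puncta per cell, along with the share of fluid puncta bearing FM4-64. That distinguishes the contribution of time from that of cold, which may itself affect traffic. Pursue a dedicated route if the fluid-only population persists with longer loading.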